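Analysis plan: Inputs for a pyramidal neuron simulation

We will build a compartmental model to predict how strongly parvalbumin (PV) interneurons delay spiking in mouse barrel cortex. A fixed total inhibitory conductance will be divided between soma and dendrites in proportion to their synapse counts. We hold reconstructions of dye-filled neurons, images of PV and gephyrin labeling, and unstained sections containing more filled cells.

Conductance will be allocated from new counts of synapsin-containing PV boutons apposed to GABA-A α1 on each cell's surface. Gephyrin will not be required, since it overlooks perhaps a quarter of somatic synapses but a tenth of dendritic ones, which would leave the model soma underinhibited.

Because those estimates are provisional and α1 coverage is unknown, correlative electron microscopy will establish each compartment's detection rate. Model inputs will equal (count − chance appositions)/detection rate, with chance estimated from an offset receptor channel. Uncertainty in both rates will carry through to predicted delays.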